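Read a fecal extract's NMR spectrum hastily, and you'll take the whole area under a sharp peak for one metabolite. Yet the peak may sit on a broad hump, probably from leftover large molecules. Integrating both overstates the concentration, especially for weak peaks.

Likewise, the fluorescence assigned to photosystem I in a frozen leaf includes a tail from photosystem II, which exaggerates energy transfer between them. Even the best wavelength retains some. The physics differs, but both measurements sum over a window with two occupants.

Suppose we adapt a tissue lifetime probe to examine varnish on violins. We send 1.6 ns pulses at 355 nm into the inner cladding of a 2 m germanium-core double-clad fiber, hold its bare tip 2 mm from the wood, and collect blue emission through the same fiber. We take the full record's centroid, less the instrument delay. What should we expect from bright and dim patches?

That record covers everything the pulse illuminates, so every emitter in the band enters the average. The varnish is our peak and the fiber's fluorescence our hump, mattering most where the signal is weak. Because fiber light arrives first, I would expect all lifetimes to read short, and dim patches shortest, suggesting a different varnish where there is none.

Here, however, we know something the analogies couldn't tell us. In cladding-launched tissue probes, the glow is mainly a burst from the launch end. If our fiber behaves similarly, varnish emission should follow a round trip later, about 20 ns. Check by comparing varnish with a nonfluorescent blank. Then gate from the valley through five to seven lifetimes, lengthening the fiber if the blank is still decaying inside the gate.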